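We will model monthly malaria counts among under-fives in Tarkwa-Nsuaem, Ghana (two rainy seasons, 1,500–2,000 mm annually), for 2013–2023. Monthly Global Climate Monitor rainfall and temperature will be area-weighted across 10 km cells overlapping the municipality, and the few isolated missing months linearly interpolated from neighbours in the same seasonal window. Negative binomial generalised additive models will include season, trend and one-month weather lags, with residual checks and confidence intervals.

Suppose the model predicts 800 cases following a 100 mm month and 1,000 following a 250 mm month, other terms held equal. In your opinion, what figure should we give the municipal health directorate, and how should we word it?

The interpolated weather months deserve a first look, because with two rainy seasons a straight line between neighbouring months can flatten a real peak or fill in the short dry spell. To distort the rainfall effect appreciably, though, the gaps would have to be numerous or concentrated in the most influential months. Here they are a few isolated values among 132, filled within the same seasonal window, and both 100 mm and 250 mm are ordinary monthly totals for this climate. Plenty of observed months should support the comparison, and any shift is likely to be small beside the confidence interval.

The figure to give is therefore 25% more cases, a rate ratio of 1,000/800 = 1.25. Calculate its 95% confidence interval from the model for that specific contrast. Since the fitted curve may bend, keep both rainfall values attached to the figure.

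I would word it this way: "In Tarkwa-Nsuaem during 2013–2023, a month with 250 mm of rain was associated with about 25% more reported malaria cases in children under five the following month than a month with 100 mm (95% confidence interval X% to Y%), allowing for temperature, season and long-term trend. Where we would otherwise expect 800 cases, that means about 1,000, or 200 more."

The directorate can use that month of notice to check stocks of rapid tests and antimalarials.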